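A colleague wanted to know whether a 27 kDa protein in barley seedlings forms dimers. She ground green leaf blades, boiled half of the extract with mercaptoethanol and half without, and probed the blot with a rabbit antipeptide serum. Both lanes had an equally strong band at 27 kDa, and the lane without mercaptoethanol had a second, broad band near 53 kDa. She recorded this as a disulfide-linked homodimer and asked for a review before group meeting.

The dimer assignment is premature, because the first suspect at 53 kDa is the Rubisco large subunit (RbcL). It dominates leaf extracts and can give more nonspecific antibody signal when reductant is omitted. Her clean reduced lane therefore does not show that the serum is specific in the other lane. The unchanged monomer also favors background, although different forms can transfer and be detected unequally.

She should stain the membrane for total protein and overlay the antibody image. If the band matches RbcL in position and shape, she should provisionally call it background. The best test is an unreduced extract from a knockout, where a persisting band must be off-target. Lacking that line, she can probe unreduced lanes with preimmune serum, an unrelated antibody and secondary antibody alone, or deplete Rubisco.

Evidence for this effect is limited and may not carry over to her serum, and a true dimer could run in the same place. For now, her slide should describe an unassigned band that may be nonspecific detection of RbcL.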